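A mist of oil reveals a halo around bacterial colonies that secrete surfactant. I read that the widest halo needn't belong to the strain with the most active extract, probably because soluble molecules spread farther than those that cling near the colony.

Then there is LysoTracker Deep Red, often considered a stress dye. Its total signal falls in drug-treated tumour spheroids because they contain less living tissue to stain. Both numbers depend on something besides what I would have assumed they measured.

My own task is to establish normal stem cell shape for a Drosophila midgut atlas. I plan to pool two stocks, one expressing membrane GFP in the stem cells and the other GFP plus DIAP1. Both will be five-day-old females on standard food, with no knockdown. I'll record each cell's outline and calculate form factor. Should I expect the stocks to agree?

I am treating two populations as interchangeable on a single index. If one is richer in a trait that sways the index, it will stand apart. Where the halo has mobility and the dye has tissue mass, I have cell area. DIAP1 alone can enlarge these cells, though why is unknown, and bigger cells are more convoluted even in controls. So the DIAP1 stock may well have lower form factors, and pooling would make normal cells seem too ragged.

I'll keep the stocks separate, compare their areas, and then compare shape at shared sizes, gut by gut. If size explains the gap, it should close. The atlas will give form factor by area, with the DIAP1-only stock as the baseline for any later experiment using DIAP1.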